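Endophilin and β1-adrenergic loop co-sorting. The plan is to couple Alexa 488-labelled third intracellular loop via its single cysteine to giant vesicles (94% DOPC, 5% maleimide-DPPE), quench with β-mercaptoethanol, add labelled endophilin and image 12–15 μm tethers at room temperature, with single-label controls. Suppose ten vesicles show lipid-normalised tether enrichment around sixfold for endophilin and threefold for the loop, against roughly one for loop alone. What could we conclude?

A ratio near one for the loop alone could mean either that it has no curvature preference or that anchoring prevents it from moving. Covalent attachment to a lipid does not fix a peptide in place, however. At 5%, the anchor should be dispersed in DOPC, which is fluid at room temperature. With a rough diffusion coefficient of a few square micrometres per second, a 12–15 μm tether equilibrates in about a minute or two. Mobility would have to be far lower to hide sorting, and the threefold enrichment with endophilin shows that the anchored loop can redistribute.

Endophilin fluorescence leaking into the loop channel could mimic co-sorting, but the single-label controls measure this directly. Lipid normalisation accounts for differences in membrane area, including any narrowing of the tether.

The supported conclusion is that the loop has little curvature preference of its own and is drawn into highly curved membrane by endophilin, consistent with binding between them. Its lower enrichment is reasonable, since unbound loop would remain evenly distributed, and the ratio does not give a binding stoichiometry. This supports a way for endophilin to concentrate receptor cargo, although it does not establish sorting of the full receptor in cells.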